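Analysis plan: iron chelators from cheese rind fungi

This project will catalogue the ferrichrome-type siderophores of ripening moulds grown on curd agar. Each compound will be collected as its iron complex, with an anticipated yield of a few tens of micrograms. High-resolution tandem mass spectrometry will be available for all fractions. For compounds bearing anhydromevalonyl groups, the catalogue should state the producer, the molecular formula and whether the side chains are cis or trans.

Preparation. Geometry will be assessed on iron-free ligands, because spectra of the complexes do not seem to distinguish it and yields will be too low for NMR. A pilot aliquot will establish recovery through aqueous 8-hydroxyquinoline treatment (60 °C, 30 minutes), five chloroform extractions and C18 HPLC of the water layer.

Acquisition. Singly protonated ligands will be fragmented at 100,000 resolving power. Every batch will include desferrirubin (trans) and desferrirhodin (cis) under the same conditions.

Scoring. Strong hydroxyornithine loss, 130.074 Da, will count as evidence for trans. The nearby 130.063 Da loss, an acyl group plus water, will not. Sparse spectra dominated by consecutive 112.052 Da acyl losses will suggest cis only where hydroxyornithine loss is slight.

Scope. This behaviour is known on one instrument for the two references and trans epichloënin A. Its extension to rind compounds is an expectation, and agreement with a reference cannot show that all three chains are alike.

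Reporting. Clear matches will be entered as provisional when the references are plainly distinct. All other compounds will be listed as unassigned and scheduled for scale-up and NMR.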